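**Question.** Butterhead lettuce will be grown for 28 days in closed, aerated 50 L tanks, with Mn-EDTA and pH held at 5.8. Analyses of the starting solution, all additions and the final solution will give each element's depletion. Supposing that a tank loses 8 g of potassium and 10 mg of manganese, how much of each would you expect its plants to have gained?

**Model answer.** Both figures are differences, which record that something has gone without recording why. Attributing a difference to one process exaggerates that process whenever another acts alongside it. For example, Prussian Blue nanoparticles fade on transfer from water to buffer partly through a reversible pH effect, so reading all the fading as breakdown overstates the damage.

Here depletion stands for the fading and uptake for true breakdown, so any other loss makes the plants seem richer than they are. Which elements suffer has to be known from experience. Most balance within about 10%, so roughly 8 g of potassium is reasonable.

For manganese, expect at most 10 mg, and possibly under 5 mg. The unrecovered share varies between systems from nothing to over half, and can be large with chelate, steady pH and other nutrients balancing. The cause is unconfirmed, and the roots need not contain the difference. No fixed discount is justified.

To get an actual value, dry, weigh and analyse young leaves, mature leaves and roots separately. Add up dry mass times concentration, subtract what the seedlings brought, and report the remaining depletion as unaccounted for.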